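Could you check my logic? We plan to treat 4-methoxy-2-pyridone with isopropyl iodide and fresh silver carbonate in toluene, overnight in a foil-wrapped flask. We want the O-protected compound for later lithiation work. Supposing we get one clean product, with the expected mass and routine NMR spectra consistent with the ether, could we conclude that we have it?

People often fret about light spoiling the silver salt, but your foil covers that. The larger question is your reliance on precedent to say which of two competing atoms reacts. That becomes unsafe when a reagent works differently from those on which the precedent was built.

Chloromethyl ethyl ether is the cautionary example. Probably because of its oxocarbenium character, it can alkylate methoxy pyridones wholly on nitrogen under silver conditions, and the product can colour normally with LDA without adding to a ketone. That reagent calls for an amine base in DMF.

Its unusual character, though, comes from an oxygen attached to the carbon bearing the halogen. Isopropyl iodide has none. It is an ordinary alkyl halide, and with silver in a non-polar solvent you are squarely within the textbook rule. On the result you describe, assign the product as the O-isopropyl ether and proceed.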